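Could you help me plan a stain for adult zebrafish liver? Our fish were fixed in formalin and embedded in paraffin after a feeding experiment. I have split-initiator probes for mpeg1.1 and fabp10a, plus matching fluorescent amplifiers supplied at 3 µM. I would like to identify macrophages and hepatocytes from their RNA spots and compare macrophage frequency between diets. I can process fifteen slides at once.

I suggest running the HCR overnight with one tenth of the normal hairpin concentration. Fixed liver fluoresces strongly, so you need the brightness of a long reaction. At the normal 60 nM, however, that reaction may also scatter false spots over hepatocytes and raise your macrophage tally.

Begin with spare consecutive sections at 6, 20 and 60 nM, both probed and unprobed. Take forward the most dilute condition that still reveals known positive cells. Please do this pilot, because the 6 nM recommendation comes from one group's work on cultured cells and human tissue.

If 6 nM holds up, fifteen slides require 3 µL of each of your four hairpins and 1,488 µL of amplification buffer. Give each hairpin 90 seconds at 95 °C in its own tube and half an hour of cooling in the dark before combining. Coverslip each buffer-equilibrated section with 100 µL and leave it in a dark chamber at room temperature for 12 to 16 hours. Wash, stain nuclei and quench autofluorescence.

Abundant fabp10a may still form merged patches. Report integrated intensity wherever you cannot resolve its spots.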